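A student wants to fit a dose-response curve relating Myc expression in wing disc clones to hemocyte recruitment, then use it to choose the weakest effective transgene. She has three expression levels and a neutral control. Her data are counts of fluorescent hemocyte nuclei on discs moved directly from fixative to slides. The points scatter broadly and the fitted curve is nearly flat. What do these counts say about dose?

A disc starts with L loose and R recruited hemocytes. If washing retains fractions a and b respectively, the expected count is aL + bR. Unwashed, a = b = 1, and variation in L obscures dose. With rough washing, both approach zero. Because recruited cells apparently grip harder, gentle washing makes a much smaller than b, so unequal retention supplies the signal.

Labs' findings vary, so verify this across zero to five gently rotated 10-minute washes. Choose where controls become consistently low while known recruiters retain cells, usually three or four. Refit using fresh discs, all washed that way.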